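When you assess a Cas9 guide for therapy, GUIDE-seq in a cell line can miss off-target sites that are edited in primary cells. For one IL2RG guide, the sites that GUIDE-seq finds in plasmid-transfected U2OS cells stay at background in CD34+ hematopoietic stem and progenitor cells given wild-type Cas9 ribonucleoprotein. Yet a small minority of sites found only by computational prediction carry indels there, at frequencies below 1%. Sequencing only the GUIDE-seq hits would make this guide look clean when it is not.

The cause is not established. Cell type or delivery may change which sites are cut, but the assay may simply be too insensitive: with this guide, it also misses a site edited in U2OS cells themselves. Adding predicted sites helps either way.

Alongside GUIDE-seq, run a genome-wide homology search. One way is COSMID, allowing up to three mismatches in the 19 PAM-proximal bases. Expect dozens of candidates, and keep those that are unedited in the cell line. Combining the lists reduces misses without guaranteeing that none remain.

How often misses occur with other guides, cells or discovery assays is not established, so check your own system. Deep-sequence the whole combined panel, in replicate, in therapeutic cells edited under your intended conditions. A clean result at a few top-ranked sites does not clear the rest. Use mock-treated cells from the same donor to set each site's background, and count a site as edited if it reproducibly exceeds that level. Report negative results as no detectable indels at the sites sequenced, giving the nuclease and detection limit.

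If you find off-target editing, switch to high-fidelity Cas9, resequence the panel and confirm on-target performance. For the IL2RG guide in CD34+ cells, this brings the edited sites to background, whereas shortening the guide from 20 to 19 nucleotides with wild-type Cas9 leaves them detectably edited. Viability, on-target indels and template integration appear preserved with the high-fidelity enzyme, although that rests on minimal replication.

Before claiming that a guide is specific, deep-sequence both predicted and experimentally discovered sites in the cell type you intend to treat.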